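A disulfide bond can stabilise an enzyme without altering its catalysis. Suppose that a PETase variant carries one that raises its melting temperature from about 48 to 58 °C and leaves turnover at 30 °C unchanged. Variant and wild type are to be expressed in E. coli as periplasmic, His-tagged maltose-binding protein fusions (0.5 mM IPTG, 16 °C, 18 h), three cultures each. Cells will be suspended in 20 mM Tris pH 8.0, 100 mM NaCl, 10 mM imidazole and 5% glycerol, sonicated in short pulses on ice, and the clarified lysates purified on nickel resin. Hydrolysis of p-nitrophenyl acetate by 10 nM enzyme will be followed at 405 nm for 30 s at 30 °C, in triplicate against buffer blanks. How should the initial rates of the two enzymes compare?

Imagine we got a convincing rate difference with clean blanks, and work backwards. Buffer blanks can't tell us whether both 10 nM samples contain equal amounts of active enzyme.

Could sonication have damaged the less stable wild type? We would need heating towards its 48 °C melting point, or substantial foaming, and the damaged protein would have to survive clarification and purification. Short pulses on ice make that unlikely, and mild damage shared by both enzymes cancels.

Going back another step, whole-cell lysis also releases any unexported fusion, whose disulfides may not have formed. To mislead us, that inactive fraction would have to be both substantial and different between constructs. Both have the same export signal, slow expression at 16 °C favours folding, and the periplasm supports disulfide formation, so a large imbalance is unlikely.

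We should also consider imidazole from the nickel elution, because it hydrolyses p-nitrophenyl acetate itself. Even a few tenths of a millimolar could add noticeable background, and unequal dilutions would add unequal amounts. Routine desalting, or giving each blank the matching amount of elution buffer, takes care of this.

We should therefore expect essentially equal initial rates, with a variant to wild-type ratio near one. At 30 °C we are 18 degrees below even the wild type's melting point, so both stay folded throughout 30 seconds. The extra stability would show up after a heat challenge or during prolonged incubation at higher temperatures.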